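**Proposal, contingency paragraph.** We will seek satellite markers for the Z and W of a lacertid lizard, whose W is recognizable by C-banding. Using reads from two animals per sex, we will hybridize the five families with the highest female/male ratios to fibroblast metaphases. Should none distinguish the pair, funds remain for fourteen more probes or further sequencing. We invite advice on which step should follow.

**Review.** Failure would not mean that the pair is undifferentiated, given the C-banding.

I would question the screen, which merges all locations into one score. Any such score can hide a local contrast or report an irrelevant one. Here, shared autosomal copies flatten W enrichment, equal amounts at different Z and W sites look uninteresting, and chance autosomal differences among four lizards can produce the leading ratios. You could conclude that no marker exists without having tried the good ones. More sequencing would reduce false leads, but could not reveal position.

Buy the probes, and select at least seven irrespective of bias. Begin with families on the sex chromosomes of related lizards, then those sharing a supercluster with ribosomal DNA, then highly and moderately abundant tandem repeats. Use the other places for untested biased families in order of abundance, retaining rare ones with a ratio of at least 2 or no male reads as W-exclusive candidates. Require a consistent pattern across several lizards of each sex.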